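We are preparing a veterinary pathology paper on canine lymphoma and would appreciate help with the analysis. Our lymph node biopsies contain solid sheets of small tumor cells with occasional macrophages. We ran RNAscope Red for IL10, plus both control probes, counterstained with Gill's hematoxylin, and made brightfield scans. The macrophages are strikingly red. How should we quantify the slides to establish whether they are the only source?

Your scans cannot yet exclude the tumor cells, whose packed blue nuclei could conceal sparse dots while macrophages stand out. Put the same slides under a TRITC filter, where the red deposit itself glows.

Capture matching brightfield and fluorescence views, using the first to identify cells and the second to count dots. Judge positivity against your negative probe at the same exposure, after confirming RNA preservation with the positive probe. I am extrapolating from limited marrow evidence, so report what share of fluorescence-positive tumor cells looked blank in brightfield.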